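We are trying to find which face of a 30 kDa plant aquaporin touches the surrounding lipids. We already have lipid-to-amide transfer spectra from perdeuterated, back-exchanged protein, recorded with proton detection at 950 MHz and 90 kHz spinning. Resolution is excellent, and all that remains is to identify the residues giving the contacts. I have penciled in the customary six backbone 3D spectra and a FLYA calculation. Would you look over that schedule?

Expand it to eight spectra now. Carbon matching alone could identify only about a quarter of this protein, probably because crowded amides leave competing links, so most contacts would stay anonymous. Test sensitivity, then add either the 4D CO/CA experiments, (H)COCANH and (H)(CO)CACONH, or, if those are impractical, the 3D nitrogen experiments, (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. One complete pair may yield twice the assignments, whereas further additions may contribute few. The evidence is narrow, so rerun FLYA with some lists withheld to see where improvement stops. Verify the stretches manually before interpreting any contact.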